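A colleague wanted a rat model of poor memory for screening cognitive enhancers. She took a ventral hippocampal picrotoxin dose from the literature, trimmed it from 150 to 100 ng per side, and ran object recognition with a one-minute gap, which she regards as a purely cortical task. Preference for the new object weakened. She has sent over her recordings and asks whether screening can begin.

Hold the screen, because a compound could rescue this model merely by suppressing seizures. Even 100 ng can leave most unstressed rats with seizure-related signs and shorten their first look at the objects. Have her count wet dog shakes, wild running and clonic movements, compare sampling time against vehicle, and lower the dose until both are normal. Only a surviving deficit makes a persuasive memory model. Her cortical assumption also needs a muscimol control, as silencing dorsal hippocampus can disrupt one-minute recognition. Findings vary between labs, so she should verify both points locally.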